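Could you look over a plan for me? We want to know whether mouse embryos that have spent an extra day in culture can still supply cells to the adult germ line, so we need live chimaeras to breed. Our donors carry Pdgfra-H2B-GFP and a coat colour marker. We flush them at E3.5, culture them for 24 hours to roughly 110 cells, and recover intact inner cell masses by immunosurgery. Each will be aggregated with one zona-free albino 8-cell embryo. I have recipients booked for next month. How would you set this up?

That extra day matters, because your inner cell masses will have sorted into an epiblast face and a polarised primitive endoderm face. They cannot make trophectoderm, so the host has to enclose them. Endoderm left pointing outward stays on the surface where trophectoderm belongs. Such embryos can implant but fail before term, so random pairing is likely to cost you many potential breeders.

Place the endoderm against the host, with the epiblast facing away:

1. Find the GFP-positive layer under a fluorescence stereomicroscope.
2. Put donor and host, well apart, in M2 with 300 µg/ml phytohaemagglutinin.
3. Turn the green face towards the blastomeres and nudge the two together until they adhere.
4. Rinse in M2, culture each pair in KSOM under oil, and recheck orientation in the well.
5. After about 24 hours, transfer to the oviducts of day-one pseudopregnant recipients.

Before your booking, culture a pilot batch for 48 hours. Look for continuous CDX2-positive trophectoderm around all donor cells and no surface GFP. Correct orientation supports live birth, but only your breeding will establish germ line contribution.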